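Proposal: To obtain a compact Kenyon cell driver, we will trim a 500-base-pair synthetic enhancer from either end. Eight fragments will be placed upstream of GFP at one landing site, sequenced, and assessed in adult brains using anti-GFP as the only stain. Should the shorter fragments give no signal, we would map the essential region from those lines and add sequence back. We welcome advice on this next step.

Review: The fallback treats an empty image as a measurement of the construct. Yet any assay run inside living material also depends on that material surviving unchanged, and if it doesn't, a functional construct can read as zero.

Each fragment here sits in its own line, with its own Kenyon cells. Were those cells missing or altered, you would draw a false boundary, restore sequence that may be unnecessary, and miss a brain defect. Neither correct inserts at a common site nor expression from the longer fragments rules that out.

Before any recloning, stain the negative lines for Dachshund as well as GFP. Use about ten age-matched brains each, include the full-length line, and score both channels through the whole Kenyon cell cluster. Only fragments that leave Dachshund normal and give no GFP should define the boundary. A line lacking both there, with Dachshund still visible elsewhere, would suggest cell loss without proving it or implicating the fragment. Examine a second marker and an independent transformant, and meanwhile list that fragment as inconclusive.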